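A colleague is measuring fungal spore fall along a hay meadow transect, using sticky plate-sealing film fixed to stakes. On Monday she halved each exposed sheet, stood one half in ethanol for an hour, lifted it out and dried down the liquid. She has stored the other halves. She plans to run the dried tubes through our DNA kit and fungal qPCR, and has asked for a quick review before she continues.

I would switch to the stored halves and extract them with the film inside the bead tube. Ethanol residues may give no amplification however many spores landed, and neither acetone nor longer soaking is a dependable rescue.

She should curl each 3 × 1 cm cutting so that beads can reach the glue, beat it in 800 µL of PowerSoil Pro lysis buffer, and purify as usual. Yield should approach that of directly pipetted spores, provided the glue holds together. Microseal 'B' does; any other brand needs spiking, beating and inspecting first.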